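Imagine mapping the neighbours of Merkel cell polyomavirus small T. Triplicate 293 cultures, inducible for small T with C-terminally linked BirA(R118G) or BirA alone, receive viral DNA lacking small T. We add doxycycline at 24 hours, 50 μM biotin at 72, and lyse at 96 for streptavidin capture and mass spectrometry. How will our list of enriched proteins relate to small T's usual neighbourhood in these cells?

I am attaching a roughly 35 kDa enzyme to a roughly 20 kDa protein, so my first question is whether small T will still behave normally. The tag could obstruct a contact, but to make the list broadly misleading it would have to misfold small T, relocate it or cover its main binding surfaces. Both proteins are only a few nanometres across and fold separately, and a C-terminal attachment leaves the N-terminal J domain free. Losing a few contacts seems more likely than losing the neighbourhood. Since the viral DNA lacks small T, I could confirm activity by comparing how well the fusion and untagged protein stimulate its replication or expression.

Next I wonder whether labelling runs short of time or substrate. Induction has 48 hours before biotin is added, and the following 24 hours suit this slow ligase. Roughly 10 mL of medium holds 500 nmol of biotin, whereas ten million cells with a generous million fusion molecules each hold about 20 pmol of enzyme. Even a hundred turnovers per enzyme would consume under 1% of the supply. That excess could saturate beads with only nanomoles of capacity, but ordinary washing before lysis removes nearly all of it.

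Could abundant bystanders swamp the result? The reactive biotin intermediate labels within roughly 10 nm, and a day allows many chance encounters. BirA alone samples much of that background, along with the naturally biotinylated carboxylases, so it should largely cancel at comparable expression. Some proteins may remain enriched simply because they share small T's compartment.

I therefore expect the list to be a reasonable, partial picture of small T's usual neighbourhood in these cells, accumulated mainly between 72 and 96 hours. It should include direct partners, probably PP2A subunits among them, plus other members of their complexes and nearby proteins. It will miss some neighbours that are scarce or lack accessible lysines, and enrichment alone will not establish direct binding.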